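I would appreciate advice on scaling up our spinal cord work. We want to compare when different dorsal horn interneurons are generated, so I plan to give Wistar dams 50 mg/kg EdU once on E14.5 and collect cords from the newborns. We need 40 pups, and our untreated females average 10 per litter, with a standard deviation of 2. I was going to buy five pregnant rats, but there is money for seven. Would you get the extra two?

Halve your dose first. Even one EdU injection above roughly 25 mg/kg can leave fewer newborns, so your untreated average may not hold at 50. Between 10 and 25 mg/kg, expect clear neuronal labeling and little litter loss. With normal litters, five dams supply at least 50 − 1.645 × 2 × √5, or about 43 pups, roughly 95% of the time.

The evidence is limited and comes from Sprague Dawley rats, so start with two dams and check births and cord staining. If litters look small and labeling is strong, go down toward 10 mg/kg.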